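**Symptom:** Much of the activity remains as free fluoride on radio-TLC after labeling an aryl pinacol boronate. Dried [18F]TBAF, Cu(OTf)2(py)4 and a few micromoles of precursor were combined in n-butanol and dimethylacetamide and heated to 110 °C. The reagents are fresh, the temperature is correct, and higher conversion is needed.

**Remedy:** Adding precursor is the customary fix, but it spends material while leaving the mixing order uncorrected. First try preparing separate copper and boronate solutions. Stir the fluoride with just the copper solution for 5 minutes at room temperature, then introduce the boronate and heat as before. Skipping this stage can cost about half the conversion at small loadings. Evidence for the gain is narrow, so verify it with repeated runs each way. Do not expect it to rescue a hindered, ortho-substituted substrate.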